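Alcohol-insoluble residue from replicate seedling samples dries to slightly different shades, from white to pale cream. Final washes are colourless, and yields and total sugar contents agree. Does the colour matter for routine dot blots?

No, white to pale cream is normal for seedling alcohol-insoluble residue. With colourless final washes and matching yields and sugar contents, I'd go ahead without further washing.

The shade usually reflects traces of oxidised phenolics or residual pigment, or simply how the pellet dried, since compact material looks darker than fluffy powder. Neither is likely to affect a routine blot. Just break up any clumps so that the samples extract evenly, use the same mass of residue per volume of extractant, and include your usual control without primary antibody.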